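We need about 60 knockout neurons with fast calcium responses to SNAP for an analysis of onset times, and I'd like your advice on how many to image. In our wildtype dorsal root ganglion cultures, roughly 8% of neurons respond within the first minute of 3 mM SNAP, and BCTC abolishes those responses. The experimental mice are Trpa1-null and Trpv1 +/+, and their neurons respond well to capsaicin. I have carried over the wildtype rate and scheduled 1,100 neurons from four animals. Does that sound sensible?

The usual calculation borrows the wildtype rate for the remaining channel, and its flaw is that deleting one channel sometimes disables its partner. With SNAP, that concern applies to TRPV1 knockouts. They can lose nearly all slow TRPA1 responses, although acute TRPV1 inhibition leaves most intact and mustard oil remains effective.

Your mice lack TRPA1 and retain TRPV1, and you are measuring the fast TRPV1 component. That component largely survives TRPA1 deletion, so your calculation is appropriate.

At 8%, obtaining 60 responders takes 60/0.08, or 750 neurons. Even if the rate slips by a quarter, you would need about 1,000, so keep your schedule. Place the threshold in the first valley after the background peak of the fold-change histogram, and count onsets within about a minute. There is no reason to add a rescue treatment.

The evidence on how these channels depend on each other is modest and varies among labs and agonists. Look over the responder fraction and response sizes from your first animal, as you normally would, and adjust the total if necessary.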